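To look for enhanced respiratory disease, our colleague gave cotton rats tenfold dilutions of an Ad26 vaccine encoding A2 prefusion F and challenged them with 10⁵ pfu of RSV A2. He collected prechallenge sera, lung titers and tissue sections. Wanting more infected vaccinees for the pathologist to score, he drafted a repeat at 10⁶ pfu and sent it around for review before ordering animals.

The repeat is unlikely to help. Nearly any animal that seroconverts resists matched lung infection at either inoculum, while extra virus tends to increase alveolitis in vaccinees and controls alike. He should stay at 10⁵ pfu, switch to RSV B Wash 18537, and concentrate vaccination between 2×10⁵ and 6×10⁵ particles. Tenfold dilutions can skip this narrow window, above which cross-protection takes over. Near its lower end, perhaps half the animals will be both seropositive and infected, although he must pilot his own lot. Those animals should be analyzed separately.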